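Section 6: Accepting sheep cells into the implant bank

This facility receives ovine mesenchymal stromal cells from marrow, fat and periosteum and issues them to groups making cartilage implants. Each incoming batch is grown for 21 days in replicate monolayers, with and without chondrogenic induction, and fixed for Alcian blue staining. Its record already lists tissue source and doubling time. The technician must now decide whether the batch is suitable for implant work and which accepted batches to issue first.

Accept a batch on the blue found outside its cells. Batches that make little cartilage can stain deeply within the cells, so colour intensity, stained area and extracted dye can all pass the wrong material. Per-cell values retain this error, as does control subtraction when induction itself makes the cells stain.

1. Stain at pH 1, which favours sulphated glycosaminoglycans, and code the wells so that expectations cannot sway the reader.
2. Capture brightfield and phase contrast pairs at 10× and 20×. Phase contrast supplies the cell boundaries. Always photograph before extracting, which erases location.
3. Enter each field as unstained, intracellular, extracellular or mixed. This is the deciding step. Colour that traces cell bodies and leaves clear spaces is intracellular, while colour that bridges those spaces is matrix. Enter thick aggregates as unresolved unless matrix is visible at their edges, because overlapping cells also appear dark.
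4. Accept only batches whose extracellular staining consistently exceeds that of their uninduced wells. No depth of cellular staining substitutes for this, since implants need deposited matrix.
5. Set priority by subtracting the control fraction of fields with matrix from the induced fraction. Give equal priority where differences fall within replicate scatter, and disregard doubling time, which does not predict cartilage formation.
6. Summarise by tissue to reveal source effects, but never refuse a matrix-depositing batch for its source alone.
7. If cells remain, measure COL2A1 and SOX9 against the bank's common calibrator, because a large fold rise can still end at a low level.
8. Confirm after 28 days in 3D with safranin O and type II collagen protein. Include type I collagen and mineralisation to detect fibrous or calcified tissue.

The priority score is unvalidated. Its basis is qualitative, comes from horse cells and has not been shown to rank batches from one tissue, so carry a refused batch into 3D as a check when space allows. Extraction is acceptable when staining is overwhelmingly extracellular in every batch compared.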